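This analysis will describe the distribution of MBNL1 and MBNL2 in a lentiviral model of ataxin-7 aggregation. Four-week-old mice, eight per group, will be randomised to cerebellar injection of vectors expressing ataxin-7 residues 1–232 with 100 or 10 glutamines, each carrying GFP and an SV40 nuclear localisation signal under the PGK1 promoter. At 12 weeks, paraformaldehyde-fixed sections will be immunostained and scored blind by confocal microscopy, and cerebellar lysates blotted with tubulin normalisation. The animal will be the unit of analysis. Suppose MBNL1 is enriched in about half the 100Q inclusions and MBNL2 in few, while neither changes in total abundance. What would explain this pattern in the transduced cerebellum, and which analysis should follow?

Let's start with what each measurement sees. Confocal imaging tells us where a protein sits in a transduced cell, while the blot averages over the tissue. A protein can move into inclusions without its amount changing, so the two results are compatible.

Blotting works most cleanly on uniform cells with soluble proteins. Here we have a patch of transduced cells among vast numbers of untouched granule neurons, plus aggregates that may resist extraction. If roughly 5% of the MBNL came from transduced cells, doubling it there would raise the total by only 5%. That limits what we can say about abundance per cell, but it can't create enrichment in our images.

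Pooling inclusions also assumes comparable cells, and PGK1 can drive expression in both neurons and glia. Could MBNL2 simply be absent where inclusions form? It would have to be missing from most of those cells, which is unlikely for a protein so widely expressed in brain. Cell type and nuclear availability could more easily explain why only half recruit MBNL1.

Finally, GFP bleed-through or antibody trapping could mimic enrichment. With comparable detection, though, we would expect that to affect both stains and most bright inclusions, so it fits this selective pattern poorly.

Our likeliest reading is preferential recruitment of existing MBNL1 into a subset of 100Q inclusions, with little MBNL2 recruitment. Next we should measure inclusion-to-nucleoplasm ratios and diffuse nuclear intensity for both proteins, per animal against 10Q, separating cell types with markers such as calbindin and S100β and accounting for inclusion size. This tells us whether free MBNL1 is actually depleted. CAG RNA FISH would then help distinguish association with repeat RNA from association with polyglutamine protein. We would need splicing changes in transduced cells before claiming loss of function, especially since MBNL2 may compensate.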